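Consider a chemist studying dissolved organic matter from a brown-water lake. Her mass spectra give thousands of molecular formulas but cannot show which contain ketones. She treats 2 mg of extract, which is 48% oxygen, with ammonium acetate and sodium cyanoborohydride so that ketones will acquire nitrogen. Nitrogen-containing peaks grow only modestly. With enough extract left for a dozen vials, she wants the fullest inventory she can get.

Bracket the reagent dose in both directions before changing anything else. Her sample contains 2 × 0.48 / 16 = 0.06 mmol of oxygen. The starting dose, 10 equivalents of ammonium acetate and 2 of cyanoborohydride, is therefore 0.60 and 0.12 mmol. She should run this, one fifth of it and five times it for 48 hours, in replicate and beside reagent-free controls. The right dose maximizes both the nitrogen-containing share of signal and the nitrogen in the extracted product.

The habit of driving a reaction with excess reagent is unreliable here. Labeling of natural organic matter can pass through a maximum, and a fivefold overdose can lose about half the signal, leaving a spectrum much like that of an underdose. Her modest result could mean either. The mechanism is unknown and the evidence is narrow, so her own series must decide.

Once the dose is settled, time is the way to raise conversion. A week helps appreciably, although it recovers less carbon and reveals only modestly more ketone-bearing ions. Her inventory will remain a lower bound.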